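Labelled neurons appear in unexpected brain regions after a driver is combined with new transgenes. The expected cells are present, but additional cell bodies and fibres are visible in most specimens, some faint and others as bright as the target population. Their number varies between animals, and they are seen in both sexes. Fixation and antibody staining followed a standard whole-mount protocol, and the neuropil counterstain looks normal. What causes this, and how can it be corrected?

The likeliest cause, if the new transgenes include a recombinase and a stop cassette, is that they are recording earlier expression. Many drivers are active more broadly during development, and excision is permanent. A cell that briefly made FLP can therefore stay labelled, provided the promoter driving the reporter is active in the adult. Because excision is probabilistic, the extra cells vary between animals and can be as bright as the targets. The remedy is to confine recombination to adults. Where GAL4 drives FLP, add tub-GAL80ts, rear at 18°C and shift adults to 29 to 30°C for several days. This won't work with GAL80-insensitive drivers, including most split-GAL4s and LexA::p65, for which a weaker or inducible recombinase is the better option.

Next is leak from a new transgene, which becomes the main suspect if no recombinase is involved. Reporters can respond to enhancers near their insertion site, and heat-shock FLP has some activity without heat shock. Try the construct at a different landing site, or keep heat-shock FLP crosses at 18°C.

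A stronger reporter may also be revealing weak but real driver expression. That would explain the faint cells better than the bright ones, and a reporter with fewer binding sites should reduce it.

To distinguish these, stain about ten brains each of the full genotype, siblings lacking the driver, and the driver with its original reporter, using identical imaging settings. Include a no-FLP group if relevant. Cells that persist without the driver indicate leak, while those requiring both driver and FLP suggest developmental or weak expression captured by excision. Faint cells recurring in the same positions with a strong direct reporter point to sensitivity. If the original combination has changed too, suspect a mixed stock and rebuild from verified lines.

Should the pattern remain untidy, narrow it with a split-GAL4 or a regional GAL80. Before behavioural work, stain for the tagged effector itself, since its pattern may differ from the reporter's.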